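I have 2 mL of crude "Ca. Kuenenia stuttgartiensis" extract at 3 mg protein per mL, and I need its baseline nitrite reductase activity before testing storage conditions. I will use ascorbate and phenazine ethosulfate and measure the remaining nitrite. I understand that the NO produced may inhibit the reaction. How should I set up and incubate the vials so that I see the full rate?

The natural first move is to choose a big vial and shake it hard to strip out the NO. Keep the big vial, but leave it standing. Extra headspace raises activity, whereas shaking Kuenenia extract can lower it, which would make your baseline too low. You will be making only around 1 µM NO per minute in a film about a millimeter deep, and it should diffuse out within minutes.

Here is what I would do.

1. Working anoxically, make a mixture with final concentrations of 200 mM phosphate (pH 6.2), 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Avoid lowering the pH or exceeding 2 mM ascorbate, as nitrite may then react without enzyme.
2. Include 3 µL of your extract per 0.3 mL reaction, giving 30 µg/mL. Set up controls lacking extract, ascorbate or mediator, all of which should be essentially inactive.
3. Start with 0.5 mM nitrite and immediately seal each reaction in a 20 mL vial.
4. Park the vials in a dark 30 °C incubator with no agitation.
5. Take replicate vials at the start and hourly for four hours. Expect to lose very roughly 75 µM per hour, and adjust protein or duration if the decline is tiny or curved.
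6. Subtract the extract-free rate, convert to µM/s and divide by 0.03 mg/mL. Crude extract should be somewhere near 0.7 nkat/mg.
7. Confirm the products by GC-MS using ¹⁵N-nitrite under helium. NO can be reduced onward, so match moles of nitrite lost against NO + 2 × N₂O + 2 × N₂, adding dissolved gas by Henry's law. Hardly any ammonium should form.

The shaking effect is not well documented, and neither its size nor its cause is established. If you are tempted to shake, first run both treatments side by side with their own blanks, and switch only for a clear gain.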